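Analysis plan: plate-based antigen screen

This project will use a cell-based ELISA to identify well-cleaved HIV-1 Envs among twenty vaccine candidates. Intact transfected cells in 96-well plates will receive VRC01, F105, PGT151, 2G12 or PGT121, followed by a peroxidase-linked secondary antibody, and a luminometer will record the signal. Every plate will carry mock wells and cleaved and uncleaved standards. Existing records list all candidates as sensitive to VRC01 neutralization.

A quick VRC01/F105 ranking could label cleaved candidates as failures. On plates, as in cytometry, a shielded CD4 binding site can leave both wells dim despite ample Env and documented neutralization.

We will therefore subtract mock luminescence and normalize PGT151 and F105 individually to 2G12, which reports expression from outside that site. Where 2G12 does not bind, we will use PGT121 for both candidate and standards. Candidates with strong PGT151 and weak F105, as defined by the standards, will advance without reference to VRC01. Because this rule is lightly tested, surface Env blots will verify our selections.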